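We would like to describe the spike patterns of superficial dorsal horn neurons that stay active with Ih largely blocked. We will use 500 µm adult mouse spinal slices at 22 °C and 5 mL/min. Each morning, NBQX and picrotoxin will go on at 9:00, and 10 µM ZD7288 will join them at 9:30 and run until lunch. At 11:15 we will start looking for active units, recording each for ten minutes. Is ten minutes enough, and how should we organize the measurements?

Yes, ten minutes per unit is enough, and you can treat Ih as largely blocked throughout.

Short recordings mislead in these slices when they begin as the drug arrives. At 10 µM, ZD7288 can take well over an hour to suppress Ih almost fully in the superficial dorsal horn, so spikes seen in the first 10–20 minutes may still rely on the current. Your slice will have had 105 minutes of continuous drug by 11:15. That exceeds the 90 minutes that works in this preparation, and finding a new unit does not restart the clock.

Run each morning in this order.

1. Start 5 µM NBQX and 20 µM picrotoxin at 9:00. Half an hour is sufficient for these blockers, which inhibit most irregularly firing neurons and spare most regular ones.

2. Add 10 µM ZD7288 at 9:30, keeping both blockers present. Make sure the reservoir will last, since at your flow the period up to 11:15 alone passes 525 mL through the chamber.

3. Begin searching at 11:15 with the same solution running. Expect active units to be fairly scarce, because ZD7288 inhibits about three quarters of those that withstand synaptic blockade.

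4. Once a unit is well isolated, record ten minutes without stimulation. ZD7288 can increase evoked firing, so driven spikes would not answer your question about spontaneous patterns.

5. Calculate the mean rate as the spike count divided by 600 seconds. For regularity, divide the standard deviation of the interspike intervals by their mean.

6. Note the time since 9:30 alongside each recording, then move to the next unit.

In your report, describe these as units active after at least 105 minutes in ZD7288, so that readers can tell the exposure from the recording length. Go ahead with the ten-minute recordings as scheduled.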